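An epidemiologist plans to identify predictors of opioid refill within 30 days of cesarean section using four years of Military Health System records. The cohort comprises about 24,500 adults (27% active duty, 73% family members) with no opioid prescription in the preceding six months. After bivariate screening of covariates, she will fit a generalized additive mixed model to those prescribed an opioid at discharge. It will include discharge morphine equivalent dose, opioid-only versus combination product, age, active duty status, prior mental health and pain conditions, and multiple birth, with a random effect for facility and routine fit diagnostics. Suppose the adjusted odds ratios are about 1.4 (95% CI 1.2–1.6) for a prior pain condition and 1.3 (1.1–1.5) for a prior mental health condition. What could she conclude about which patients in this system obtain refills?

A patient goes home a few days after surgery, lifts and feeds a newborn, uses her tablets, and seeks more if pain outlasts them. Prior pain or mental health conditions could plausibly increase that need whether or not she serves. Her refill is recorded when dispensed, and TRICARE claims cover civilian pharmacies, so leaving the hospital rarely removes her from observation.

Pooling could mislead if service members responded very differently from family members. During these 30 days, however, a service member is ordinarily on convalescent leave, recovering at home with similar coverage. For the active duty 27% alone to generate these results, their odds ratios would need to be roughly 3.5 and 2.6, with no association in anyone else. That is implausible, and nothing suggests a reversal. Modest differences in strength are possible but would leave the overall reading intact.

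She can conclude that, among patients in this system without a recent opioid prescription who receive one at cesarean discharge, a prior pain condition is associated with about 40% higher adjusted odds of refill within 30 days, and a prior mental health condition with about 30% higher odds. These modest associations can inform counseling and pain follow-up, though they do not establish causation or misuse.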